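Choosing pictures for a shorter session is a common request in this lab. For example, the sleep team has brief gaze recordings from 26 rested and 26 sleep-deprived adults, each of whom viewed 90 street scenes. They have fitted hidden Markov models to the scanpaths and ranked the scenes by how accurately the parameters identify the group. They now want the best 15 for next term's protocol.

Such rankings arise from models fitted to a handful of fixations from random starting values. Another seed can reorder the scenes and even overturn significance across all 90. Establish that signal before shortlisting.

1. Fix ten or more seeds beforehand and rebuild all models under each, matching state count and order. Permuting labels on the existing fits says nothing about refitting.

2. Cross-validate every scene per seed, starting from one principal component. Scale both groups together and train every stage within folds, because extra features amplify any leakage.

3. Repeat that cross-validation for about 2,000 reassignments of participants to groups. This supplies each seed's p-value and chance level. Investigate if chance lies well above 50%.

4. Tabulate both values, with mean and median accuracy, for all seeds. Never keep each scene's best seed, which can make noise look useful.

5. If significance comes and goes, tell the team that the basis for their shortlist is fragile, and examine fixation counts and durations. Even scenes that rank well throughout need confirming in new participants, because refitting is not replication.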